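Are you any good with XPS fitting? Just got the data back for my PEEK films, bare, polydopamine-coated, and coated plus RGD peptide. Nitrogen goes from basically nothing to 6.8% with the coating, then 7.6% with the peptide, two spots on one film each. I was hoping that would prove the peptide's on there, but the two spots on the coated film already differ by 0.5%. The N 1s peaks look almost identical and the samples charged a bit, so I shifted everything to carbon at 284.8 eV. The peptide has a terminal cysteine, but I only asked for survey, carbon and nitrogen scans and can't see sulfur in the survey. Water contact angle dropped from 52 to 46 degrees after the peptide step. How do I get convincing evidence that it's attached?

Your best next step is a high-resolution S 2p scan, backed by a labelled peptide or ToF-SIMS. More fitting won't settle it, because polydopamine and peptide nitrogen overlap near 400 eV, and a 0.8 point rise is too close to your spot variation. The contact angle change could come from buffer alone.

1. Prepare three independent films each of polydopamine soaked in peptide-free buffer and polydopamine plus peptide. Wash identically and thoroughly, avoiding sulfur sources such as HEPES, DTT and SDS.
2. Request long S 2p acquisitions over about 158 to 175 eV, on three spots per film, with charge neutralisation. Expect a few tenths of an atomic percent at most, which a survey easily misses.
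3. Fit a doublet with 1.18 eV splitting and a 2:1 area ratio. A main component near 163.5 to 164 eV, absent from controls, supports peptide, whereas 168 eV indicates oxidised sulfur or sulfate. Your carbon referencing is adequate for this.
4. If sulfur is too weak, ToF-SIMS can detect arginine fragments much more sensitively. Fluorescent peptide is cheaper, but polydopamine quenches it, so measure depletion from solution against a no-film control.

These show presence rather than covalent bonding. For that, compare retention after a high-salt and Tween wash against a thiol-blocked peptide, remembering that free amines can also couple.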